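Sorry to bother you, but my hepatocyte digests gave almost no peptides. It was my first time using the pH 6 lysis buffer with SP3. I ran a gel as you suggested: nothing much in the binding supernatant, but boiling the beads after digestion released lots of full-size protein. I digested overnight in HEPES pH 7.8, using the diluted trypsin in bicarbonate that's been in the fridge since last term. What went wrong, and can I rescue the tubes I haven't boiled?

The old trypsin is almost certainly the culprit, and your unboiled tubes are very likely rescuable. Trypsin digests itself in bicarbonate, even in the fridge. Your gel shows that the protein bound but wasn't cut, so the pH 6 lysis and bead capture worked, and HEPES at pH 7.8 is fine.

Try this on one tube first, keeping the others frozen:

1. Dissolve a new vial of sequencing-grade trypsin.
2. If the beads are still in digestion buffer, add it directly at 1:25 enzyme to protein by weight. If they were drained or acidified, save any liquid and resuspend them in 50 to 100 µL of 50 mM HEPES, checking that the pH is near 7.8 before adding enzyme.
3. Disperse clumps briefly in a sonicating bath, then shake overnight at 37 °C and about 1,000 rpm.
4. Collect the supernatant on the magnet, measure the peptides and boil a little of the beads for another gel. The full-size bands should be largely gone.

For a same-day check, incubate casein with old and new trypsin for an hour and compare them on a gel. If the new enzyme works but your protein stays on the beads, predigest with Lys-C in 4 M urea, then dilute to 1 M for trypsin.

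Store future stocks as single-use aliquots in 50 mM acetic acid at −80 °C.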